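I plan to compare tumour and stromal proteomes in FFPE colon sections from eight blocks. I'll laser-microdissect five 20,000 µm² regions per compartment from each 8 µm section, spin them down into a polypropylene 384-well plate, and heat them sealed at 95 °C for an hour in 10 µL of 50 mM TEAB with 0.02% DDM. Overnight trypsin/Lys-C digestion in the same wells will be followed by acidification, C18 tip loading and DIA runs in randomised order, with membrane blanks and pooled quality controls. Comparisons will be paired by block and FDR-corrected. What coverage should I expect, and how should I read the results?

Each region contains 0.16 nL of tissue, so five give me 0.8 nL per compartment, or several hundred tumour cells and very roughly 100 ng of protein before losses. On a recent, sensitive instrument, I might expect 3,000 to 5,000 protein groups from pooled tumour regions, with fewer from stroma or single regions. That is a loose estimate, and an older instrument could halve it.

For a real difference to appear, the tissue has to reach the well, release its protein and yield peptides that survive handling. An occasional lost piece would reduce input, but should show in the total signal and is unlikely to mimic a consistent effect across eight blocks. An hour at 95 °C in TEAB should reverse enough crosslinking for digestion, and sealed 10 µL wells leave some margin for evaporation. DDM at 0.02% is compatible with the enzymes and limits adsorption, as does staying in one well. Blanks, pooled controls and randomisation already cover background and drift.

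Interpretation needs more thought, because equal areas do not contain equal protein. Stroma has fewer cells and more poorly soluble matrix, so normalised differences will describe relative composition, and a protein missing from stroma may simply be below detection. Higher keratins and EPCAM in tumour, with collagens and vimentin in stroma, would support clean dissection. Many other differences will reflect epithelial versus mesenchymal or immune identity and need not be specific to cancer.

I will run the protocol as planned. The eight blocks are my biological replicates however many regions I inject, and I will read consistent, FDR-significant paired changes as compartment enrichment, leaving small nonsignificant differences unresolved.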